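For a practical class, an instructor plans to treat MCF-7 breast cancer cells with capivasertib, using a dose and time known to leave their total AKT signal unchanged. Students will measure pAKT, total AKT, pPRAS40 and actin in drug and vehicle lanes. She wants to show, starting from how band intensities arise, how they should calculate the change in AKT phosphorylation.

Within the detector's linear range, the pAKT band is proportional to three things: the lysate loaded, the AKT per unit of lysate and the fraction phosphorylated. The total AKT band is proportional to the first two. Dividing one band by the other leaves the phosphorylated fraction multiplied by a detection constant, and comparison with vehicle removes that constant:

Relative phosphorylation = (pAKT/total AKT with drug) / (pAKT/total AKT with vehicle).

This reading needs care when treatment itself weakens the total band, as sustained high-dose capivasertib does in gallbladder cancer cells. The quotient then grows even without additional pAKT, and a properly loaded lane can look faulty.

Here, the MCF-7 conditions leave total AKT signal unchanged. The denominator therefore tracks loading, just as the derivation requires. An increased quotient represents increased phosphorylation, the usual response to this drug, while pPRAS40 reports whether the kinase is blocked.

The class should use the ordinary ratio, expect level total AKT bands and repeat any lane in which that band is unexpectedly weak.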